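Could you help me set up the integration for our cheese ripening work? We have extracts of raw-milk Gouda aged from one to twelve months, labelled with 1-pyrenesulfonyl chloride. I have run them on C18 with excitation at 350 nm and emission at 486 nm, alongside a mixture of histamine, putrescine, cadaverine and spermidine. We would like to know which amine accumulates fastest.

The usual first move is to pick four peaks in the mixture and give each a name. That could distort your ranking. The three linear amines give one peak each, whereas completely labelled histamine can appear at three well separated times. Each product carries two labels, has the same mass and gives excimer emission, so your detector sees them all.

Begin by labelling each amine separately at several levels. Overlay the full histamine traces on a reagent blank and keep every excimer peak that rises with dose, including early ones that resemble impurities. The three-peak pattern has little independent confirmation, so let these injections decide your count.

Next, overlay cadaverine. Histamine's final peak can follow it so closely that accumulating histamine looks like accumulating cadaverine. Modify the gradient to reach a resolution of 1.5 or better, and rerun everything if it changes. Then calibrate and quantify histamine by its combined area.

Before ranking, compare slopes in spiked cheese and pure standards. If they disagree, use standard addition before extraction (concentration = intercept/slope). Verify recovery with separate spikes.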